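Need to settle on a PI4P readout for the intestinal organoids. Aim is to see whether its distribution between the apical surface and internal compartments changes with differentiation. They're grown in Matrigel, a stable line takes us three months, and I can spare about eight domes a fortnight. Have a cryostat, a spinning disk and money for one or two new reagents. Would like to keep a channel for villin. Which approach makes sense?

I'd stain cryosections with a directly labelled recombinant PI4P probe, preferably the P4C domain of SidC. This avoids making a line, exposes the apical surface, and gives you many sections per dome. Spend the remaining money on the PI4KIIIα inhibitor GSK-A1. Allow a fortnight for a pilot, since the conditions come from cultured cells and will need adjusting.

1. Use three undifferentiated domes, three differentiated, and one of each treated with 100 nM GSK-A1 for 30 to 60 minutes. This should reduce plasma membrane signal while largely sparing the Golgi.

2. Fix in the dome with 4% formaldehyde and 0.2% glutaraldehyde, prewarmed to 37°C, for 30 minutes, because PI4P can change during live recovery. Quench with 50 mM ammonium chloride, collect with BSA-coated tips, sink in 30% sucrose and cut at 10 µm. Embed both states in one block so they stain together.

3. Block, permeabilise and stain together in 0.5% saponin and 5% BSA for 45 to 60 minutes on ice. The antibody needs digitonin for the Golgi, but P4C in saponin labels plasma membrane, Golgi and endosomes, so you can compare them within one cell. Check in the pilot that all three survive sectioning. Avoid Triton and alcohols, which extract lipids.

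4. Start with 500 nM far-red probe, alongside villin, DAPI and a Golgi marker if you have one. Keep slides cold throughout, then postfix in 2% formaldehyde.

5. Measure apical and internal intensities, and their ratio, in sections through the lumen. Treat the ratio as a relative index, since the pools may not stain equally well. Aim for ten organoids per condition in each of three cultures. Villin rises with differentiation, so define the apical region as a band of fixed width rather than by villin threshold. Extra microvilli also add membrane, so a brighter border need not mean more concentrated PI4P.

The anti-PI4P IgM antibody is a reasonable substitute if you can't get the probe, but use adjacent sections and report each pool separately, with saponin for the plasma membrane and 20 µM digitonin for five minutes for the Golgi. If sectioning damages the brush border, try whole mounts of small organoids. I'd only commit to a low-expressing P4M reporter line if fixation fails or you need live dynamics.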